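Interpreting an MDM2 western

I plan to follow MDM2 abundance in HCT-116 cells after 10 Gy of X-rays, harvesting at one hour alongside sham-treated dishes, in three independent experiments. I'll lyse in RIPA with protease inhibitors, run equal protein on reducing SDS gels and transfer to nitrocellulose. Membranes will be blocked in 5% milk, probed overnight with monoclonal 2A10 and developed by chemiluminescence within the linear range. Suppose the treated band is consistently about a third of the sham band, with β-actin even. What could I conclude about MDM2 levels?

You could conclude that irradiation reduces 2A10 reactivity to about a third, but you could not yet say that MDM2 protein has fallen.

The antibody recognises a site that includes serine 395, and binds poorly when that residue is phosphorylated. ATM phosphorylates it within minutes of DNA breakage, so an hour after 10 Gy is just when you would expect masking. The phosphate survives boiling, reduction and transfer, and although your buffer lacks phosphatase inhibitors, you cannot rely on its removal in cold RIPA. The effect weakens only the treated band and could account for the whole difference. Even actin, linear detection and three consistent repeats would look the same either way.

Some real degradation is also possible. To separate the two, treat a duplicate membrane with phosphatase before probing with 2A10, and probe another with an N-terminal antibody such as 4B2. If the treated band then matches the sham, the loss was masking. A decrease that persists by both methods can be reported as less MDM2.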